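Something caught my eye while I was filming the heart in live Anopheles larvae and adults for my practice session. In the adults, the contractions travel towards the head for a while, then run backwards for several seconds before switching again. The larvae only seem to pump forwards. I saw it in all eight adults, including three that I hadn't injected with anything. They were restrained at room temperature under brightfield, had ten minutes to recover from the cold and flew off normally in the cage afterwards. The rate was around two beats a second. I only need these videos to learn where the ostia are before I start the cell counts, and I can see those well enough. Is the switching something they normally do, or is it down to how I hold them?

The switching is normal. Adult mosquito hearts alternate between pumping towards the head and pumping backwards, whereas the larval heart pumps only forwards. Around two beats a second is also reasonable, and nothing you describe suggests a handling problem, so there's no need to change your setup or refilm.

For the counts, look for paired ostia near the front of abdominal segments two to seven. In adults, these admit haemolymph during forward pumping. During backward pumping, it enters through a pair at the junction of the thorax and abdomen and leaves at the rear. The forward stretches of your videos are therefore the best ones for locating the abdominal ostia.

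Haemocytes cluster around those openings in adults, but don't expect the same pattern in larvae, where haemolymph enters at the back of the heart and cells gather around the nearby tracheal tufts.

Before you start, save a still with the segments and ostia marked, and use it to define a consistent counting area. Take care to exclude the pericardial cells flanking the heart, which are much larger than haemocytes and often have two nuclei.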